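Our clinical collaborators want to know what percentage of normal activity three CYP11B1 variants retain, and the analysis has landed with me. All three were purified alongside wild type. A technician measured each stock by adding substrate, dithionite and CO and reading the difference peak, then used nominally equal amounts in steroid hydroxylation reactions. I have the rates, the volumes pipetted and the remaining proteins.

Were those amounts really equal? Substrate-saturated CYP11B1 is only partly reduced by dithionite, so each CO reading probably missed some enzyme. I can't assume the missed share cancels between proteins. A variant that reduces worse than wild type would have been overloaded and would look too healthy.

I'll put all four on one footing without reductant. Each gets diluted to roughly 1 µM and receives 400 µM 11-deoxycorticosterone, then a little more to confirm saturation. With pure protein and a clean shift to 392 nm, stock µM = A393 × dilution / 0.096 over 1 cm. A variant that won't shift fully can't be measured this way, and inactive heme may contribute.

Separate aliquots get 5 mM Cymal-5 instead of steroid, then dithionite and CO. This works for wild type, but evidence in variants is thin, so I'll inspect each absolute spectrum for residual 392 nm or emerging 420 nm bands. Either makes (ΔA450 − ΔA490) × dilution / 0.091 merely a lower bound.

Only then will I divide each rate by the enzyme actually added and calculate percentages.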